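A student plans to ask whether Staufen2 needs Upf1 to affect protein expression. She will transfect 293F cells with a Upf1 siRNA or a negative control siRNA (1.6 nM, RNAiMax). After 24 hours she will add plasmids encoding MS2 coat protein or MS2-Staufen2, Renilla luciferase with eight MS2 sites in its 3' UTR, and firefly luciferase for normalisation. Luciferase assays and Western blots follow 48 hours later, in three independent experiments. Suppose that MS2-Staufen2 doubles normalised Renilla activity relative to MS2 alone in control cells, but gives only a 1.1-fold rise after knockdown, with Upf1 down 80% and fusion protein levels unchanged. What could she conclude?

I notice first that the result is a ratio, so it could shrink because the MS2-only baseline rises. Upf1 can destabilise transcripts with extended 3' UTRs, and knockdown might lift the reporter to a level where Staufen2 has little left to add. That would need a substantial baseline rise and a ceiling on expression. Eight MS2 sites add only a few hundred nucleotides, and nothing here suggests such a ceiling. A general effect of knockdown on Renilla, firefly or transfection should largely cancel, because each siRNA condition has its own MS2-only comparison. She can check this in the separate luciferase readings she will already have.

Next I wonder whether the siRNA acts through another target. An off-target effect would have to remove about 90% of the stimulation while leaving the fusion protein's abundance untouched. That is possible with a single sequence, but 1.6 nM is a low dose, and the measured 80% loss of Upf1 is a much likelier cause. Unchanged fusion levels also argue against the cells simply being too sick to express the plasmids.

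I think she can conclude that tethered Staufen2 needs Upf1 for most of its enhancement of this reporter in 293F cells, since a 100% increase falls to about 10%. The remainder could reflect residual Upf1 or noise, so it doesn't establish a separate pathway. The experiment leaves open whether the proteins interact directly, whether mRNA abundance or translation changes, and whether natural Staufen2 targets behave alike. Rescue with siRNA-resistant Upf1 would strengthen the conclusion, and measuring reporter mRNA would begin to address the mechanism.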